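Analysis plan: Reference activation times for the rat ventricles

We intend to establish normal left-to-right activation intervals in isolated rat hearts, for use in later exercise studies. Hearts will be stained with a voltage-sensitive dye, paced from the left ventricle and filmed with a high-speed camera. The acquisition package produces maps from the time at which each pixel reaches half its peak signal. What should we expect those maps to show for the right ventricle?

We expect the correct broad sequence, spreading away from the stimulus, but the exact interval needs checking. In mouse hearts paced from the left ventricle and recorded through contact fibers with di-8-ANEPPS, right ventricular upstrokes often rise fast and then slowly. Half-amplitude times at those sites average about 2 ms late, and derivative timing roughly halves that error. For rats and cameras this is a risk to check, and neither figure can be assumed. We will proceed as follows.

1. We will use a fast dye, such as di-8-ANEPPS, and sample as near 10 kHz as signal quality allows. Slow indicators and long frames can merge the phases and make an upstroke look uniform.

2. Before interpreting any interval, we will inspect upstrokes across both ventricles and mark areas with two phases. This is the deciding check, because a slow phase increases total amplitude and delays the halfway crossing.

3. With depolarization plotted upward, we will find when each trace crosses baseline + 0.5 × (peak − baseline).

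4. We will also time every trace at the peak of its Savitzky–Golay first derivative, using one filter window throughout, short enough to preserve the initial rise.

5. We will subtract the derivative map from the half-amplitude map. A lag confined to the marked areas will be assigned to the timing criterion. No fixed correction will be applied.

6. Where a small delay coincides with two-phase upstrokes, we will record unipolar electrograms there and at the left ventricular comparison sites, timing their steepest downstrokes.

If well-resolved upstrokes are uniform and the timings agree, this artifact is unlikely to explain a delay, and we will adopt the half-amplitude values. If there are two phases, we will report both optical timings and base the reference interval on the electrodes.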